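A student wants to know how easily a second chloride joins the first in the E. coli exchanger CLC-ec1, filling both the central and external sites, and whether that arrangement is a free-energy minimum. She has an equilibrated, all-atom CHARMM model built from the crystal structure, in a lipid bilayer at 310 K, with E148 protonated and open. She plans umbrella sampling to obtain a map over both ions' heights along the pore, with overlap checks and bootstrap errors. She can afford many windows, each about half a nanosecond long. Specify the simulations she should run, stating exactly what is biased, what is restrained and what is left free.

The conventional setup biases both ions' heights, confines them loosely sideways and leaves the protein free. With E148 protonated and open, I would initially expect a doubly occupied minimum, since that state resembles the E148Q mutant. Could her map nevertheless make double occupancy look unfavourable?

Ion escape is easily prevented, and E148 is already out of the way. Local water should mostly adjust faster than packed protein groups. The harder problem is that half a nanosecond rarely lets a buried aromatic side chain change rotamer. Y445 coordinates the central ion, which should help hold it in place. F357 worries me more, because its backbone helps form the binding region between the two sites, so its side chain packing could alter how well two ions fit. Left nominally free, it would probably keep its starting rotamer or flip in scattered windows. Overlap and bootstrap errors could look excellent while missing that dependence. I am confident about the timescale problem, though less certain how much F357 shifts the energies.

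I would therefore compute two maps, with F357 chi1 held by a flat-bottomed restraint in its crystallographic well for one and in the alternative well for the other, covering trans and the well near minus 60 degrees. In each, bias both chloride heights relative to the same subunit's helical core, using 0.5 Å spacing and springs near 10 kcal/mol/Å², and discard each window's initial relaxation. Confine both ions within a wide, flat-bottomed cylinder and exclude other chlorides from that pore. Leave the backbone, protonated E148, all other side chains, water and lipids free.

To put the maps on one scale, she should also umbrella sample F357 chi1 with the ions held in the singly occupied arrangement, then repeat with double occupancy to check that the cycle closes. She can then combine the maps by their Boltzmann weights, judge the minimum from that surface, and report the entry barrier for each rotamer alongside the cost of rotating it.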